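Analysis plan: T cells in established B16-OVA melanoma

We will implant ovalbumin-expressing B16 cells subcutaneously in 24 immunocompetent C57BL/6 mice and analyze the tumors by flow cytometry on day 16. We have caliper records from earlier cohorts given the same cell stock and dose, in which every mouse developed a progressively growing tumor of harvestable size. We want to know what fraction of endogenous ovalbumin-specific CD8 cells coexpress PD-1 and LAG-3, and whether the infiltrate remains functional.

We will implant as usual and leave immunity intact.

A strong model antigen causes trouble when the early CD8 response rejects grafts or stalls their growth. In that case, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can secure take, with abundant CD8 cells bearing exhaustion markers present about three weeks later. Therapy studies then need undepleted treated controls and CD103 staining, because interrupting the implantation response can compromise later cures.

Our stock already grows progressively in every mouse at this dose. Depletion would rescue no grafts, and our day 16 harvest could fall before recovery. The standard analysis therefore applies.

1. We will report take and tumor weight for all implanted mice.
2. We will gate live, single CD45-positive CD8 T cells and identify ovalbumin-specific cells by multimer.
3. We will calculate cells per gram and the percentage coexpressing PD-1 and LAG-3, treating each mouse as one replicate.
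4. We will measure interferon gamma with and without peptide stimulation, since surface markers cannot establish loss of function.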